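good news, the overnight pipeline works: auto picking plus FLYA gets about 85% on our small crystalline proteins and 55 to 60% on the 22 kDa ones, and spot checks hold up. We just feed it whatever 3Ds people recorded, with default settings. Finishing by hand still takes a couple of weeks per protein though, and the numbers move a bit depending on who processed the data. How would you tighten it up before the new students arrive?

Standardize what goes in before tuning FLYA, since the mix of experiments probably limits you most.

1. Fix the experiment set. Assuming proton detection, use hCANH, hcoCAcoNH, hCONH, hCOcaNH, hcaCBcaNH and hcaCBcacoNH on one sample at one temperature, so every carbon has a sequential partner.
2. Above about 150 residues, book one extra pair from the start, since amide overlap is the likely problem at 22 kDa. Sensitivity permitting, use 4D hcoCACONH and hCOCANH with nonuniform sampling, which match CA and CO together. Alternatively, 3D hNcocaNH and hNcacoNH link through nitrogen. Define them in your FLYA library.
3. Script the processing, with fixed window functions, zero filling, DSS referencing and picking at about five times the noise. Align all peak lists to the hCANH.
4. Set tolerances from the measured scatter between spectra, starting near 0.05 ppm for protons and 0.3 to 0.4 ppm for carbon and nitrogen. Correct for deuteration where needed.
5. Consolidate at least 20 runs, accept only strong assignments, then fix the ones verified in the strips and rerun, so the remaining hand work goes into the gaps. Spectra beyond one extra pair may add little, so rerun with subsets of the peak lists and finish by hand once coverage levels off.

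Start with the processing script, which costs no magnet time, and test each change on two finished proteins, counting wrong assignments as well as right ones. Those datasets also make a good first exercise for the students.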